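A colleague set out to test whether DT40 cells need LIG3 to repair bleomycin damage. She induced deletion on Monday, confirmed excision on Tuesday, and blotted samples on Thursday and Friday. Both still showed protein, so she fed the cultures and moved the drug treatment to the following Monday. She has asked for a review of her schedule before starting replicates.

The postponement should be reversed. Apoptosis starts around day 4, so a day 7 experiment would measure dying cells. Ligation activity generally collapses by days 2 to 3 while the band stays visible, making Thursday her likely opportunity. Experience elsewhere is mixed, so she should locate the window herself.

1. Harvest induced and control cells daily through day 5, plus day 3.5, and score apoptosis.
2. Freeze and thaw three times in hypotonic buffer, extract with 500 mM KCl, clarify, and dialyze.
3. Incubate 0.5 to 2 µg of extract with 50 ng of cohesive-ended linear plasmid in ligation buffer for one hour at 25°C.
4. Deproteinize, run a gel, and compare products/(products + linear substrate) against control dilutions.
5. Check that 5 µg of depleted extract stays inactive and that about 5 ng of purified LIG3 restores joining.

She needs no immunoprecipitation because LIG3 dominates this reaction. Bleomycin should go in after joining reaches its floor and before apoptosis climbs. Repair may still be normal then, since living cells also use LIG4 and LIG1.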